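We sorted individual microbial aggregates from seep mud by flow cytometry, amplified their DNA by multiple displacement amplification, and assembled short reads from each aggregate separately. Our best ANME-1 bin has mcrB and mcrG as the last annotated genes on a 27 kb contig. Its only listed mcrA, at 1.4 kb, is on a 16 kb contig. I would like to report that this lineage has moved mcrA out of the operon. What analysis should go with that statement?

Search the unannotated DNA beyond mcrG, and identify the genes around the listed mcrA, before claiming that anything has moved. Certain ANME-1 keep a 1.7 kb mcrA in the operon and have a shorter near-duplicate elsewhere. Their similarity plausibly breaks assemblies, and gene callers can overlook the piece left at the break. Sorting aggregates does not prevent this, since both copies come from the same chromosome.

Begin by measuring how far each mcr gene lies from its contig ends. A 1.4 kb gene with sequence on either side was not clipped by a boundary. Look in those flanks for XerC/XerD-type tyrosine integrases, the recurring sign of the extra copy. COG4090 genes may also occur.

Next, export the bases between mcrG and the end of the 27 kb contig. Translate all six frames and compare them with complete ANME-1 McrA, switching to nucleotide alignment for a very short remnant. Your protein file cannot substitute for this search.

Align any match and the short gene to a full-length reference. Halves of one gene should complement each other, apart from assembler overlap. Two loci will cover some of the same positions while having different neighbors.

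Then inspect the graph and the reads crossing each junction, and confirm that both contigs belong to ANME-1. Similar coverage would normally support the binning, but your amplification distorts depth and can create chimeras. Use PCR or long reads from unamplified material if you can, especially as the evidence for this arrangement comes only from metagenome-assembled genomes.

A terminal fragment together with an integrase-flanked short gene supports a probable mcrBGA operon broken by assembly and a separate truncated mcrA. If the short gene instead runs off its contig and complements the fragment, one split gene remains plausible. If there is too little DNA to search, leave the count open. The short copy's function is unknown, so do not infer impaired methane oxidation.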